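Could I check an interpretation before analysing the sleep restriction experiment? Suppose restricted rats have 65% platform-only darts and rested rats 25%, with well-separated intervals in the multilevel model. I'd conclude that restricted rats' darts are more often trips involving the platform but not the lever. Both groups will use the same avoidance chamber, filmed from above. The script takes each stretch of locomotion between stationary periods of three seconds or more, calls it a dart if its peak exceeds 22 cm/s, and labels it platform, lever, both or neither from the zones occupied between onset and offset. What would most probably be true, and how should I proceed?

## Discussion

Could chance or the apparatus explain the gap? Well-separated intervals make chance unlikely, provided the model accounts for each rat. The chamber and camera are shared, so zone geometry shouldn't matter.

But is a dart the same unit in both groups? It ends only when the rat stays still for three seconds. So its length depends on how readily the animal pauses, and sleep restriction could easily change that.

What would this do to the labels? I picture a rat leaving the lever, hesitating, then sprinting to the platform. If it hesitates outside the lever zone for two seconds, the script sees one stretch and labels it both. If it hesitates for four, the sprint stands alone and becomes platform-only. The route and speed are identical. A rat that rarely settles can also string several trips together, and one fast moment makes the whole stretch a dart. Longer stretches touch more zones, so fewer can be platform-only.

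Does that make your reading wrong? No. You are describing trips, and a stop of three seconds or more is a reasonable place to end one. A rat that stops that long away from the lever starts its next trip from there. I have no evidence that the groups pause differently, and your sentence leaves open why their trips differ.

Could a trip include the lever without the script seeing it? That would happen if onset and offset were the moments when speed crossed 22 cm/s, because the slow departure and arrival would be lost. But your script takes the entire stretch between stationary periods and uses the peak only to call it a dart. A run from lever to platform is labelled both, however gently it begins.

Would a wider window add anything? Hardly. A second on either side falls within a period when the rat is standing still, in a place already counted.

So the most probable truth is the one you propose: restricted rats' darts are more often trips involving the platform but not the lever. Run the analysis as written, after the usual spot check of tracking and zone outlines against the video. Report the model's predicted category probabilities and intervals for each group, and if they come out as you suppose, draw that conclusion.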